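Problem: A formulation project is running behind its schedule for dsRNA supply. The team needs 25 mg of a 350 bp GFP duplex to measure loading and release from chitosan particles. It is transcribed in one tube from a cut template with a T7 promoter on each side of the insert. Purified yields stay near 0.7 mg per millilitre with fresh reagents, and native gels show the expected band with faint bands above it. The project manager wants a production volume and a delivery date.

Likely cause: The promoters face inward, and opposing polymerases probably hinder each other. Scheduling from this yield could commit you to roughly three to seven times the necessary volume. The upper bands may be multimers.

Remedy: Rebuild the template with two outward-facing T7 promoters about 225 bp apart. Place one target copy downstream of each, keeping both copies in the same orientation, and follow each with three tandem terminators oriented to stop its transcript. Confirm that both copies survive cloning.

Cut only in the backbone. Cutting at the outer target ends keeps the layout's yield advantage but gives more apparent multimers. Run a pilot with 250 fmol per 20 µL at 37°C for two hours. Apply DNase and RNase T1 before purification, because the purity benefit depends on removing single-stranded tails.

Planning: Recovered micrograms equal A260 × 46.5 × dilution factor × volume (mL). Multiply by the full-length fraction from a native gel, then divide by pilot reaction volume. Divide 25,000 µg by that yield to obtain production volume, and add cloning time to the schedule. Include the old template in the pilot, since the gain has been checked under few conditions.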